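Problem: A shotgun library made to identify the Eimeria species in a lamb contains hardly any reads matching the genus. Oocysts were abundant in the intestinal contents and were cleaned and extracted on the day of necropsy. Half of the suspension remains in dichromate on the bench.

Reporting a scarce or highly divergent parasite would be premature, because sheep and bacterial DNA has probably swamped the library. Agitate the remaining oocysts in 2% potassium dichromate at about 21°C until five weeks after collection, then wash and extract them. Foreign DNA appears to break down with storage, which can multiply nuclear coverage dozens of times without a meaningful organellar penalty. Stopping at sporulation forfeits most of that benefit. This schedule is unverified for sheep species, so check parasite nuclear copies per nanogram weekly by qPCR and extract once they stop climbing.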